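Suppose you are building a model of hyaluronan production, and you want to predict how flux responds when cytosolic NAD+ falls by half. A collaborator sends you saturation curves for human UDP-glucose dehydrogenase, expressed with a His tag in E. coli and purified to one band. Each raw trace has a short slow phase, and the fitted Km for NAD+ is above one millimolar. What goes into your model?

Most of you would skip the slow phase and plug in that Km. Your model would then exaggerate sensitivity to NAD+, because the enzyme brought along an E. coli inhibitor, UDP-4-keto-xylose. That explains both the lag and the high Km, and further dialysis or gel filtration won't dislodge it.

Ask for a new preparation, rinsed on the affinity column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until nucleotide stops emerging at 260 nm. Ask for proof, too: no lag, and negligible 262 nm absorbance in the supernatant after boiling. Model the curves from that enzyme.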